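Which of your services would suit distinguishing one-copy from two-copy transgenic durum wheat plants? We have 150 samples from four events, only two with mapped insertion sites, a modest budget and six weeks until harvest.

Digital PCR copy number analysis is the one to ask for. It separates one copy from two reliably and needs no insertion site information, so one assay for a shared transgene or marker could cover all four events.

1. Collect about 50 to 100 mg of young leaf per plant now, keeping a duplicate.
2. Pilot a few samples per event, with a wild type and a known one-copy plant if available. Durum is tetraploid, so establish whether the reference assay detects one subgenome or both.
3. Run the rest in single wells, digesting the DNA with an enzyme that cuts within the construct but outside the amplicons to separate tandem copies.
4. Aim for results by week four, leaving time for repeats. Confirm price and turnaround when booking.

If that exceeds your budget and you only need zygosity, junction PCR with a subgenome-specific wild-type allele reaction is cheapest for the two mapped events, leaving digital PCR for the others. It won't detect extra insertions elsewhere. Even primers that look specific on wild-type DNA may amplify the other subgenome in homozygotes, which lack the intact target, making them look hemizygous. If no homozygotes appear, sequence the wild-type band from about a dozen two-band plants and redesign if any is off target. Alternatively, screen by triplicate qPCR and send only ambiguous plants and final selections for digital PCR.

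Two copies can mean one homozygous insertion or two hemizygous ones, so confirm key plants by testing about 20 progeny. Harvest each plant separately, and late results won't cost you any lines.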